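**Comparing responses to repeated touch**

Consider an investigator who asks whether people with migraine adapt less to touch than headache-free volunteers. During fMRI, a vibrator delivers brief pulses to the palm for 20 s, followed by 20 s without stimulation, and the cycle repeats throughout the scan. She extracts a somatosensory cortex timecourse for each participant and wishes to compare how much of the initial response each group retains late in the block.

A block response is built from overlapping responses to single pulses, each a rise followed by an undershoot. The opening peak largely escapes the undershoots, whereas the plateau, in a linear model, scales with each event's net area. One second at 1 followed by three at −0.20 has area 0.40. Changing the tail to −0.14 gives 0.58, lifting the plateau about 45% without involving adaptation. Comparing early with late cannot distinguish these causes.

The investigator therefore needs three measurements. Using percent change from a recovered baseline (−4 to 0 s), she averages the transient at 4–6 s, the sustained response at 12–20 s and the offset at 26–30 s, confirming the windows on pooled data. She compares groups on each, then repeats the sustained comparison among participants matched on offset.

A higher plateau paired with a shallower offset does not establish reduced adaptation. A gap persisting with comparable transients and offsets is better evidence, although both mechanisms can coexist and matching can remove real effects. Because this account has had little testing, she should also simulate her design without adaptation, varying only the undershoot.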